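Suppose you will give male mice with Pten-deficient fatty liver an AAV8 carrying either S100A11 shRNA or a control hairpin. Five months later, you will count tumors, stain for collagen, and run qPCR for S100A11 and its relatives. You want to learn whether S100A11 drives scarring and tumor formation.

**What produces the differences between these groups?**

They arise from everything the treatment changes. This knockdown also removes part of the liver's S100A10 protein within a month, and the deficit is still there at five months. S100A10 mRNA holds steady, so your qPCR will miss it.

**How could that mislead you?**

Silencing S100A10 lessens diet-induced fibrosis and increases tumor number in fatty liver. Its loss might therefore exaggerate protection from scarring or conceal a drop in tumor count, though S100A11 alone could account for both outcomes. Record tumor volume too, which roughly halves without a clear change in number.

**What should you do before interpreting the results?**

Blot both proteins in seven or eight livers per group, at one month and five. If S100A10 holds, make the usual comparison. If it falls, try another hairpin, and adopt it if it silences S100A11 equally while sparing S100A10. Failing that, add an S100A10 restoration group and an S100A10-only knockdown group. Labs disagree on whether losing S100A10 improves or worsens steatosis, so check that yourself. Until S100A10 is preserved or restored, credit the treatment rather than S100A11.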